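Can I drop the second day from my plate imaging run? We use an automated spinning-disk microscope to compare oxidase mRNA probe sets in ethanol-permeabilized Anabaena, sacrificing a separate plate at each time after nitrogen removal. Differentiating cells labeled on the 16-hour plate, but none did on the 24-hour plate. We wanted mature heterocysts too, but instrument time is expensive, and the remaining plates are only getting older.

**Best answer:** Run those plates, especially one near 48 hours. Detectability can recover after a blank interval, probably because newly finished envelopes exclude probes and older ones leak. Stopping now could cost you the very cells you wanted.

Have your software identify mature heterocysts by low pigment fluorescence and a thick brightfield envelope, without using probe intensity. Otherwise, late positives may be misfiled as fresh proheterocysts. Report the percentage labeled per stage and plate, since perhaps only some recover. The timing has little replication behind it, so include intermediate plates to check yours.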